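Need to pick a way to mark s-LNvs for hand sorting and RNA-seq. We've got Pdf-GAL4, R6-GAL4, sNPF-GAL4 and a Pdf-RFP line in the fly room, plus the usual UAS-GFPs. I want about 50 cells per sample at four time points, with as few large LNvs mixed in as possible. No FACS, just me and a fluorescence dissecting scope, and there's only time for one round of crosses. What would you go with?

I'd cross R6-GAL4 to your brightest UAS-GFP. R6 labels the small LNvs with little or no expression in the large ones, so the genetics does most of the separation. Pdf-GAL4 and Pdf-RFP both label the two groups. Skip sNPF-GAL4: it labels far too many other neurons, including Kenyon cells, and may barely label the small LNvs even with a strong reporter. They do make sNPF, but a driver can capture only part of a gene's expression. Lines may differ, so count GFP-positive small LNvs against anti-PDF before ever relying on yours.

R6 does label some other cells, so if Pdf-RFP is already combined with a UAS-GFP or with R6, use that stock and pick double positives. Otherwise, one cross won't bring all three together. In that case, check a few R6 > GFP brains with anti-PDF, and cut out the region around the accessory medulla before dissociating to leave most other labeled cells behind.

Set up Pdf-GAL4 with UAS-GFP in parallel as your fallback, in case R6 is too dim after dissociation. You would then pick only the smallest fluorescent cells, accepting more risk of large LNv contamination. Pdf-RFP allows the same approach without a cross, so you can practice on it now.

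With only eight PDF-positive small LNvs per brain and substantial losses, budget roughly 50 to 100 brains per sample until a pilot gives you your yield. Entrain for at least three days, dissect in cold saline, digest with papain and triturate gently with flame-polished tips. Let the cells settle in a Sylgard dish, pick with a pulled capillary, and pass them through two fresh dishes of medium before lysis and freezing. Aim for three replicates per time point, and collect a medium-only blank, since RNA from broken cells is an easily missed contaminant.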